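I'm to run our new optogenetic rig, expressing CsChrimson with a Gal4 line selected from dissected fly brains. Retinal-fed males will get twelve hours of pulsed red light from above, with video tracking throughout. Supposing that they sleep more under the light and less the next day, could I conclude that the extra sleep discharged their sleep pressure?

I'd be trusting a label beyond the territory where it was examined. Labels often take in other populations, whose contributions get assigned to the target. Software counting stained nuclei in dog tumours does this, scoring inflammatory cells as dividing tumour cells.

My light will reach any labelled neurons in the ventral nerve cord too, so I could mistake two unrelated effects for a rebound. With heat activation of one driver, the brain induces sleep but the later decrease probably needs the cord. With light, that's only a suspicion.

So I couldn't conclude it yet. I'll repeat with and without tsh-Gal80, include parental controls, and image to confirm that cord expression goes while brain expression stays. I'll test each phase separately. Equal induction without the decrease would count against homeostasis.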